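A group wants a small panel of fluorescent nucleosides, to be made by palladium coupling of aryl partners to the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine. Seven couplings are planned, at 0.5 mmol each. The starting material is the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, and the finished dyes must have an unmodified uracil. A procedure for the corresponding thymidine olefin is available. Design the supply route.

The step to examine is the one at which a short-lived electrophile is tethered to a group that might attack it. Tethered groups react readily when the molecule's preferred shape holds them close, and hardly at all when it holds them apart. An analogue can therefore fail where its parent behaves perfectly.

The electrophile here is the 5′-aldehyde, and its suspected partner is uracil, perhaps brought near by the C3′-endo pucker that fluorine favours. Whatever the true mechanism, the thymidine procedure turns this substrate largely into unproductive polar material, and would leave almost nothing to couple.

The base must therefore be protected for the journey, although it is wanted free at the end. Benzoylate N3 of the tritylated compound with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours. Remove the trityl with 3% trichloroacetic acid and triethylsilane. Oxidise with IBX (2.5 equivalents) in acetonitrile for two hours at 85 °C, behind a shield, and add the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4).

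Oxidation and olefination give 50–55%, and the whole sequence about 35%, so 3.5 mmol of olefin requires 10 mmol of starting material, plus a pilot. Carry the benzoyl into the couplings and remove it afterwards with ammonia.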